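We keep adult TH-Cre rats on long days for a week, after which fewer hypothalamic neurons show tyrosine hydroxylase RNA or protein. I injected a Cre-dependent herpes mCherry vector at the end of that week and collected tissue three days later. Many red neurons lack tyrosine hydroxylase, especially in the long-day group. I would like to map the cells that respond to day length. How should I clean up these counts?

Such cells can arise when neurons lose a marker but still contain the Cre its gene produced, so deleting them could erase your responders. Retention evidence comes from neonatal mice, so test it in your rats. At the injection time point, stain both lighting groups for Cre with tyrosine hydroxylase protein, and separately with its RNA. Divide marker-negative Cre cells by all Cre cells per rat. A larger long-day fraction with unchanged Cre totals supports real labeling. Check leak in Cre-negative rats, then map every red neuron by marker status.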